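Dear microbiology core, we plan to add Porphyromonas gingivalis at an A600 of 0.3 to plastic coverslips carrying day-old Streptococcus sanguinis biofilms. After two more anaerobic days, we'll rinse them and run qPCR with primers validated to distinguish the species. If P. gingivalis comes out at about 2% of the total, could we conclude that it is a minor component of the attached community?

Cross-reacting primers would be the usual objection, but your validation disposes of that.

The other thing I notice is the large dose, since a stimulus can be strong enough to defeat its purpose. In fly salivary glands, heat-induced cyclin E starts replication less uniformly at 37 °C than at 35 °C, probably because transcription recovers unevenly. Heavy seeding can likewise suppress P. gingivalis biofilm, for unknown reasons, which might make 2% look like a failed preparation.

However, that problem arises when the organism colonises bare plastic alone. Yours will meet an established streptococcal film, where 0.3 works and roughly 2% is the expected share. Go ahead at 0.3, and report it as a minor component under those conditions, as measured by DNA.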